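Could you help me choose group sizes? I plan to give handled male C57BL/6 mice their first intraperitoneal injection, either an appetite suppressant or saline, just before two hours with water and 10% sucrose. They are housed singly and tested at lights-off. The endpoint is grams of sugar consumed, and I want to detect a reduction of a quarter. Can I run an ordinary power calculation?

A procedure that disturbs one of two measured quantities can spoil any score combining them, because a swollen denominator looks like a shrunken numerator. Your design comes close to this. A first injection, even of saline, can make these mice drink extra water, pulling percentage preference down although they take about as much sucrose as before.

Your mice may well do that. However, water volume never enters grams of sugar consumed, and both groups receive the needle, so your comparison still measures what the drug adds.

Go ahead with the ordinary calculation. Multiply drip-corrected sucrose volume by 0.1 g/mL, estimate the standard deviation between mice, and size two groups for a 25% difference at your chosen power. Count each mouse as one replicate, and keep your schedule.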